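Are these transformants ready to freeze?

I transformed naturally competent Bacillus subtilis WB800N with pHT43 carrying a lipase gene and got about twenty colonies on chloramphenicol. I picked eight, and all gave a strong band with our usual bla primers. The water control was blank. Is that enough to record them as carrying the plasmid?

Recover the free plasmid before freezing anything. WB800N's chromosome holds pBR322-derived DNA (bla, the ColE1 origin, partial tetA and neo-disrupted cat), so even untransformed cells should give your band. pHT43 can also recombine there, conferring resistance without persisting as a plasmid.

Incubate candidates and untransformed host with 1 mg/mL lysozyme for 30 minutes at 37 °C, miniprep, and run uncut and digested samples beside your original construct. Keep clones with free plasmid and the full digest pattern, both missing from the host. Better still, switch to a remnant-free strain such as KO7.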